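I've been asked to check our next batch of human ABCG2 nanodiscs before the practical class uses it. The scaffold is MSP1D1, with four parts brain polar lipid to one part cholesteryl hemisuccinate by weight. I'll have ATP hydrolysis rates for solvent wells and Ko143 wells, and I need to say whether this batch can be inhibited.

Could a falling rate fool me? It could with 50 µM topotecan, a transported drug that slows hydrolysis in these discs and speeds it in liposomes. An unclassified compound that lowered the rate would therefore need liposome ATPase and uptake tests.

But I'm adding Ko143, an established inhibitor, and a strong decrease with it does mean inhibition. I'll subtract the background and compare the Ko143 wells with matched solvent wells as usual. If the rate drops strongly, I'll record that the batch is inhibited and hand it over.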